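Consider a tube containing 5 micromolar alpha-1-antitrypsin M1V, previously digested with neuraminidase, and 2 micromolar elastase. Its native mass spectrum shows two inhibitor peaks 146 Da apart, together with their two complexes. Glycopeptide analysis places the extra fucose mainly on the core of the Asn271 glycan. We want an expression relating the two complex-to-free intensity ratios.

Let R = complex intensity/free intensity. Both forms compete for the same elastase, so write R(fucosylated) = F × R(non-fucosylated). Model the advantage as F = 1 + d + t, where d comes directly from fucose and t requires sialylated tips. Digestion sets t to zero. Reusing the untreated F assumes that d supplies everything, yet M1V loses its entire advantage on desialylation. Thus d is essentially zero, and the two ratios are equal. The tip mechanism is inferred, so measure F before and after any digestion, at equal protease doses in three or more independent experiments, for each protein and variant.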